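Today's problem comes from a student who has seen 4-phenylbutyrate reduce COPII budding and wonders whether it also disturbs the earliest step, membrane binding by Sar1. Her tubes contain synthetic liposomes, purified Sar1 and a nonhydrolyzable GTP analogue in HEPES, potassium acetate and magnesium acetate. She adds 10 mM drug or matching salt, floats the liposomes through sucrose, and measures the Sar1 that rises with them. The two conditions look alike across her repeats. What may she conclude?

Some of you will have paused at that buffer, so let us recall when it matters. Sec24 has a cargo pocket, the B site, where clustered arginines recognize carboxylates. Acetate can bind there too. When you test a weak ligand such as 4-phenylbutyrate at that pocket, a large excess of acetate may mask its effect, and you should work in chloride.

Now look at what is in her tubes. She has lipid, nucleotide and Sar1. There is no Sec24, and therefore no B site for acetate to occupy. Her buffer is a standard one for Sar1 recruitment, and she can keep it.

She should analyze this as she would any flotation. She divides floated Sar1 by input, corrects for lipid recovery, and compares drug with control across independent repeats. A GDP reaction shows that the binding depends on activation, and a tube without liposomes shows that the protein does not float unaided. If those behave and her confidence interval is narrow, she may conclude that 10 mM drug has little or no effect on Sar1 membrane binding under these conditions.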